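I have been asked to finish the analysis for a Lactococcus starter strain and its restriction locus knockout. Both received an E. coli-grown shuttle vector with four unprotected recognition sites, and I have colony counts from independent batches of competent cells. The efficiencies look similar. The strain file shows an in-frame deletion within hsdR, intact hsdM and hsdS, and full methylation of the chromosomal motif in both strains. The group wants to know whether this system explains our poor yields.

Can I take similar counts at face value? They can mislead when a knockout removes the methyltransferase too. Losing methylation may switch on a methylation-dependent nuclease, which then destroys plasmid from ordinary E. coli and hides the benefit of losing the original enzyme.

That chain of events has to start with lost methylation. Here only the restriction subunit is gone, and the chromosome is still fully marked. Any gene held silent by that mark should stay silent, so I can reasonably treat the other barriers as shared. There is no reason to build more strains or prepare plasmid from other hosts.

I will do the ordinary comparison. For each batch, I will calculate transformants per microgram and subtract the parent's log efficiency from the knockout's. Then I will average those differences, calculate a confidence interval and convert back to a fold change.

If the interval sits tightly around one, I will report that the system restricts this vector little. If it is wide, we need more batches before deciding.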